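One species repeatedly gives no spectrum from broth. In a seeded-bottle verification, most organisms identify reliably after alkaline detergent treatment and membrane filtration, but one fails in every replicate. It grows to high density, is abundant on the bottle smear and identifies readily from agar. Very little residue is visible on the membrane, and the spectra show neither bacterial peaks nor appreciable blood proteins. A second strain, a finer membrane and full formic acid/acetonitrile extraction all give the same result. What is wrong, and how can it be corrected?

Most likely the alkaline detergent is lysing the organism along with the blood cells, so its proteins pass through the membrane. The smear shows that cells went in, the clean membrane shows that few survived, and neither finer pores nor stronger extraction can recover dissolved cells. A thick Gram-positive wall does not rule this out: Brij 97/CAPS at pH 11.7 with filtration can lose Cutibacterium acnes, as well as Neisseria meningitidis, apparently through lysis. This may not hold in every lab or buffer, so test your own. Streptococcus pneumoniae is another candidate because detergents trigger its autolysin, as in the bile solubility test, and Haemophilus can also suffer.

To confirm this, suspend fresh colonies to about 2 McFarland and mix equal portions with lysis buffer or saline at your usual ratio. Compare turbidity and Gram smears after the normal contact time, then filter both. Loss of cells and of the spectrum with buffer alone settles it. If both stay turbid but fail after filtration, check the wash solution and filter seal.

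I would try these corrections in order:

1. Leave out the detergent. Spin about 5 mL of broth in a serum separator tube at roughly 2,000 g for 10 minutes and collect the bacteria from the top of the gel. Wash in saline, pellet at 13,000 g for 2 minutes, and extract with formic acid and acetonitrile.
2. If you need to keep filtration, try saponin at neutral pH, starting near 0.5% final concentration for 1 to 2 minutes, and wash immediately. Shorter exposure to diluted existing buffer may also work, but check that blood peaks do not return.
3. Fall back on a few drops of untreated broth on warm chocolate agar, incubated for 4 to 6 hours at 35 °C in 5% CO2, and spot the film of growth. C. acnes needs several days on anaerobic blood agar instead.

Process bottles promptly after they flag, since pneumococci also autolyse on standing. Verify the revised method with several strains and a few previously successful species, and use the Gram stain to direct similar organisms to it, checking buffer tolerance for each target species. Confirm any pneumococcal identification by bile solubility or optochin, because MALDI can confuse it with the Streptococcus mitis group.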